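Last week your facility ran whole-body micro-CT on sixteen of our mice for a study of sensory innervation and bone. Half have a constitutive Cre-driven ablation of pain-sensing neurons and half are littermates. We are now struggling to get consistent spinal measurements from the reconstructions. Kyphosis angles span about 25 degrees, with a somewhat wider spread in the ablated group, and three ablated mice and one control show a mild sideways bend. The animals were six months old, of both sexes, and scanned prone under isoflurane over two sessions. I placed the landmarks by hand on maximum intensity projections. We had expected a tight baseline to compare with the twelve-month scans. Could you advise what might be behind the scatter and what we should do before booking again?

Positioning is the likeliest cause, since anaesthetised mice slump differently each time. Hand landmarking on projections adds error, and sex may contribute.

Before rebooking, align the volumes in 3D and measure twice, blinded, between fixed vertebrae. Poor repeatability implicates landmarking, while a shift between sessions suggests positioning. Plot the sexes separately too.

Three bends versus one is inconclusive, but vertebral wedging or rotation would suggest real scoliosis. Constitutive Cre can reach proprioceptors during development, and losing them can bend the spine, so check your driver with a reporter and parvalbumin staining. If it is Trpv1-Cre, it reaches some that supply back muscles, which lumbar and leg checks can miss, so include thoracic ganglia and erector spinae spindles.

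Next, book a short pilot, scanning three or four mice twice, including bent ones, and repositioning them in a foam cradle between scans. Real curves should persist. If positioning dominates, repeat the baseline soon, using that cradle at twelve months too.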